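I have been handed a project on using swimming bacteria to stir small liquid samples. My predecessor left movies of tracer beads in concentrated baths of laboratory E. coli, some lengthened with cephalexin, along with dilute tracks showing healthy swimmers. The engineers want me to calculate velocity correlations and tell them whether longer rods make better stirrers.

Most people would start by overlaying the two correlation curves. But cephalexin can make Antigen 43 aggregation much stronger, so I could be comparing clusters with free rods. Those dilute tracks involve too few collisions to reassure me.

I will examine both baths for clumps at full concentration after the longest stirring period. If Antigen 43 is responsible for any, I need Δflu at both lengths. Untreated mutants must match the parent's flows and chemotaxis, and lengthened ones must swim normally without clustering. Only then will I compare stirring at equal volume fraction.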